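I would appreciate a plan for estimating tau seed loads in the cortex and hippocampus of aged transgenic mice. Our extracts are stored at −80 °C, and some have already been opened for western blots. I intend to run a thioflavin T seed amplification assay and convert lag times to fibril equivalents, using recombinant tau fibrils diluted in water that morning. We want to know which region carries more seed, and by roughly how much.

The main thing to change is the mismatch between standards and samples. Your conversion assumes that fresh fibrils in water behave like thawed seeds in brain extract.

Alpha-synuclein gives reason to check that. In one RT-QuIC assay, its recombinant fibrils seed markedly sooner after freezing in water, especially when dilute, yet show no obvious change after freezing in cerebrospinal fluid. That fluid can itself speed or suppress seeding. Tau in brain extract needs its own tests.

1. Count each extract's thaws. Use aliquots with equal histories for both regions, preferably those untouched by the blotting work.

2. Make tenfold standards in seed-negative brain extract, at the same tissue concentration and in the same buffer as your samples. By default, freeze and thaw them as you did the samples.

3. Test freezing directly. Split a newly made low and high standard, and freeze and thaw half of each once. Match tubes, mixing and time spent liquid. Run triplicates on one plate with unseeded controls. You need both doses because a shift that varies with concentration cannot be removed with one offset.

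4. If the lags differ by more than the replicate spread, confirm on another day and never combine fresh and frozen standards in a curve. If they agree, one freeze is acceptable, with periodic checks of stored aliquots against fresh dilutions. Stable recombinant fibrils would not prove that brain-derived seeds are stable, so keep the extracts' histories equal either way.

5. Spike one low dose into seed-negative cortex and hippocampus extracts from several mice, beside buffer alone. Run long enough for the slowest to reach threshold. This shows how far the extract alone moves the lag, although it does not remove that variation.

Report the loads as approximate recombinant fibril equivalents, and call one region richer in seed only if its lead clearly exceeds the differences among those equal spikes.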